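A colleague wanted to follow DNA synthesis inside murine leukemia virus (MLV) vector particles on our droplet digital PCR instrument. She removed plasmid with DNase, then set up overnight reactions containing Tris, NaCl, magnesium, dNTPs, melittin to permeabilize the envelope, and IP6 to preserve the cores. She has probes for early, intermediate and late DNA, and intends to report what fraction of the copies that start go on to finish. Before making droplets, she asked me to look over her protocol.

The readout is suitable, but the incubation should be repeated with millimolar ribonucleotides. IP6 and dNTPs alone support little synthesis in these particles, and products of around 1.5 kb are almost absent. Digital PCR would accurately count the output of a poorly working reaction.

I recommend the following procedure.

1. Prepare a 2x mix containing 50 mM Tris at pH 7.4, 150 mM NaCl, 6.6 mM MgCl₂, 80 µM IP6, 12.5 µg/mL melittin, 104 µM dATP, 120 µM dCTP, 92 µM dGTP and 160 µM dTTP.
2. Include 13.4 mM ATP, 3.5 mM GTP, 1.4 mM UTP and 0.36 mM CTP in that mix, all from neutralized stocks. This is the essential correction, and a fifth of these amounts is too little. Although nucleotides now exceed magnesium, do not add more magnesium without testing it.
3. Digest the particles with DNase and inactivate the enzyme. Combine 8 µL of particles with 10 µL of mix and 2 µL of water.
4. Set up separate controls lacking ribonucleotides, IP6, melittin or dNTPs, and another containing AZT triphosphate. All should give much less signal.
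5. Incubate at 37 °C for 10 hours. Go longer only after a time course, since early and intermediate DNA can decline.
6. Column-purify the DNA, count all three targets, and confirm long products by endpoint PCR.

For a simpler mix, she can use just ATP or just CTP at a final 6.7 mM as the ribonucleotide. She cannot substitute GTP, UTP or extra IP6. These stabilize cores without restoring full synthesis, so well-preserved cores would not show that her reaction works.

The mechanism is unknown, and the evidence comes from one MLV buffer system. Her control without ribonucleotides will show how much they matter in her preparation.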